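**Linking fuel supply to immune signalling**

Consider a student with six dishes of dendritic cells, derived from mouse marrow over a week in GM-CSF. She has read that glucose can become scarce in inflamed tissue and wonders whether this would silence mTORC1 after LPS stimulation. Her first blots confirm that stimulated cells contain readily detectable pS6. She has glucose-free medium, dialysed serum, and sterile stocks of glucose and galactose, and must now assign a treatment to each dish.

The decisive treatment is less glucose with no second sugar. Galactose seems a gentler equivalent, but it lets these cells meet their energy needs through respiration. AMPK consequently remains off and mTORC1 on, although HIF1α is lost.

She should activate all six dishes normally for 8 hours, then wash and supply 10, 5, 2, 1 or 0 mM glucose with dialysed serum. The sixth receives 10 mM glucose plus 20 nM rapamycin as an inhibited reference. Twenty hours later, diminished pS6 alongside increased pACC in living cells indicates glucose dependence.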